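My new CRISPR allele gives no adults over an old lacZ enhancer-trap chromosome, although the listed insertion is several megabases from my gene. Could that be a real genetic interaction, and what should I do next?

It could be, but more likely the two chromosomes share a lethal. The old one may have picked up a mutation or deletion in your gene, or be mislabeled. Alternatively, your CRISPR chromosome may carry a second hit.

Cross both lines to a deficiency uncovering your gene, and cross the trap to an independent allele and your injection stock, scoring about 100 offspring each. If the trap dies over the deficiency, it probably has a lesion in your gene. If it fails only over your allele, suspect a second hit and outcross yours for five or so generations, following it by PCR.

I'd pursue an interaction only if independent alleles of both genes reproduce it. If you just need the reporter, use another insertion.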